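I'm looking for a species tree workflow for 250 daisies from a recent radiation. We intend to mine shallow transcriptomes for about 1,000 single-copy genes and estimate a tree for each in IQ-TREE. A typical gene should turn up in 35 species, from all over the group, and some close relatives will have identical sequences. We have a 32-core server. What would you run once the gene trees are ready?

Best answer: The number I'd start from is 35 out of 250. You are reconstructing something large from small, haphazardly overlapping pieces, and the procedure that does best with big pieces isn't guaranteed to do best with little ones.

Many people would recommend hybrid weighted ASTRAL, and with 20–60% of species randomly absent per gene, so would I. You will have 86% absent. At around 80%, its advantage over unweighted ASTRAL-III can turn into a deficit, so the standard recommendation could cost you real daisy clades. This is an unexplained result from a narrow set of simulated conditions, and your larger number of genes might alter it, but I wouldn't count on that.

Begin by tabulating how many species each gene lacks and which ones, since both govern the choice. If genes prove to be confined to clades, that points towards support-weighted ASTRID. If they are as sparse and dispersed as you expect, run Asteroid, unweighted ASTER and ASTRAL-III. Of those, Asteroid usually comes closest to the truth.

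Estimate the gene trees with IQ-TREE's --polytomy option, which collapses near-zero branches. ASTRAL-III ignores supports, and by default IQ-TREE arbitrarily resolves the polytomies among your identical sequences. Should trimming push absences past 90%, ASTRAL-III may lag badly, so add Asteroid's splits to its search. Finally, compare the three trees and label conflicting clades as uncertain.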